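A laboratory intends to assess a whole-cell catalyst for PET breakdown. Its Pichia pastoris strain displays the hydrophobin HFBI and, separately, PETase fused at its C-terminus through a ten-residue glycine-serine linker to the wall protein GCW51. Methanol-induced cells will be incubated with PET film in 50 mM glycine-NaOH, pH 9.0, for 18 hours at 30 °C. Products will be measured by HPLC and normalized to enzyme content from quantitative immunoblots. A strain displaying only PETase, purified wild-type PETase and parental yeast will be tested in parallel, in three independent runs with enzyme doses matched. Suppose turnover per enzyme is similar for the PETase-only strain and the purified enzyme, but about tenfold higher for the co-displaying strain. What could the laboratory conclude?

Let's write turnover as product divided by enzyme and ask what else differs across our comparisons. Between purified and displayed PETase, we have added a tether, which might distort the fold. But the C-terminus lies away from the active-site cleft, the linker is flexible, and the PETase-only strain performs like the free enzyme. Serious distortion would need a coincidental compensating benefit of display. More decisively, both strains carry the same fusion, so the linker's effect should cancel in the tenfold comparison.

Now we look at the denominator. Wall-anchored, glycosylated proteins can extract and blot less efficiently than a purified standard, so we might undercount displayed enzyme. That could affect how closely we equate displayed and free PETase. Between the strains, however, the anchor and detected protein are the same. HFBI might alter recovery somewhat, but it would have to hide about 90% of the enzyme relative to the other strain to explain our result. That is unlikely, and ordinary expression differences are already covered by normalization.

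What about the numerator? Matching enzyme doses may mean using different cell numbers, and cells could add background peaks or retain products. Parental yeast checks the background, while terephthalate and MHET are soluble anions at pH 9 with little tendency to stick to cells. We would need the PETase-only cells to remove about nine tenths of their product while the co-displaying cells spared theirs, and we have no reason to expect that.

The laboratory can conclude that co-displaying HFBI raises PET hydrolysis per enzyme about tenfold under these conditions, relative to either displayed PETase alone or the purified enzyme. The likeliest explanation is that the hydrophobin attaches cells to the film and keeps PETase near its substrate. We would describe this as better whole-cell catalytic performance over 18 hours, since it does not imply faster chemistry at the active site.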